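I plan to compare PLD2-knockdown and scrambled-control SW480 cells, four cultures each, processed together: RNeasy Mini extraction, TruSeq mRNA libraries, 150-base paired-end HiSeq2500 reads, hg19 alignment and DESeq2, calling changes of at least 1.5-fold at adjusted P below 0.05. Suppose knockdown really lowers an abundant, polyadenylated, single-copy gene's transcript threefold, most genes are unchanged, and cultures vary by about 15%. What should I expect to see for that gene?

Let's follow the numbers. Assuming roughly 20 to 30 million read pairs per library, an abundant transcript at 100 counts per million gives us about 2,500 counts in controls and 830 after knockdown. Counting noise is then 2 to 3.5%, well below the 15% variation between cultures. With four cultures per group, our standard error is roughly 0.15 log2 units, against an effect of 1.58 and a cutoff of 0.58.

Could library preparation or analysis distort that ratio? Poly(A) capture, PCR and mapping favour some transcripts, but we are comparing the same sequence in samples processed together, so those biases largely cancel. One transcript won't exhaust the beads or saturate the flow cell at normal input, a single-copy gene should map well, and the unchanged majority anchors DESeq2's normalisation. To pull threefold down to 1.5-fold, we would need a twofold bias specific to one group, and nothing here supplies it.

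We should therefore see the gene clearly called as downregulated, at about a third of its control count. The log2 fold change should be near −1.6, corresponding to a reduction of roughly 2.4- to 3.7-fold, with an adjusted P far below 0.05.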